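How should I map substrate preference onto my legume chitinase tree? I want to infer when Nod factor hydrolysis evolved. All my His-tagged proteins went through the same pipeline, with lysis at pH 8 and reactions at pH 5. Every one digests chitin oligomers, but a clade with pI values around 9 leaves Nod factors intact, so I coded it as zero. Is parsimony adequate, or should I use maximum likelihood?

Either reconstruction could report an evolutionary loss that your buffers created. Chitin digestion does not validate those zeros, because it can persist under conditions that mask Nod factor hydrolysis. Remake that clade's proteins at pH 7.5. As each elutes, add one volume of glycerol and neutralise to pH 7.0 with acidic acetate buffer. Test promptly in phosphate at pH 7.0, diluting the imidazole heavily instead of dialysing. Make all three changes, as nobody knows which matters most. Their generality is untested, so compare pH 5, 6 and 7 for remaining negatives before recoding your tree.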